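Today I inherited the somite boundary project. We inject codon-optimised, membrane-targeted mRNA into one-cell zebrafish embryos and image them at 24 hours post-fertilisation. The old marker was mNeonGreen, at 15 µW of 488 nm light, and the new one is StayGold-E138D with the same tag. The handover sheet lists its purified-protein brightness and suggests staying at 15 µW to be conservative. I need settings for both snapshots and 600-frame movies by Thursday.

Staying at 15 µW sounds safe, but I should expect half my usual signal. In embryos like these, E138D is about half as bright as mNeonGreen. Even mStayGold only ties with it, and mBaoJin is dimmer. Purified-protein figures leave out folding, maturation and persistence, though the actual cause of the gap is unknown.

So I will start at 30 µW. Photostability is this protein's real strength, and it should still outlast mNeonGreen at doubled power. Underexposing the snapshots would gain me nothing.

That factor comes from one confocal system, so I will check it. I will co-inject 40 pg of each green mRNA with 40 pg of equally tagged mScarlet3 mRNA, then image about 20 embryos per construct, three fields each, at fixed settings. After subtracting laser-off backgrounds, I will average green/red within each embryo. The E138D mean divided by the mNeonGreen mean gives B, and my power, below saturation, is 15 µW divided by B. Finally, I will confirm the raw signal and compare bleaching from equal starting intensities.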